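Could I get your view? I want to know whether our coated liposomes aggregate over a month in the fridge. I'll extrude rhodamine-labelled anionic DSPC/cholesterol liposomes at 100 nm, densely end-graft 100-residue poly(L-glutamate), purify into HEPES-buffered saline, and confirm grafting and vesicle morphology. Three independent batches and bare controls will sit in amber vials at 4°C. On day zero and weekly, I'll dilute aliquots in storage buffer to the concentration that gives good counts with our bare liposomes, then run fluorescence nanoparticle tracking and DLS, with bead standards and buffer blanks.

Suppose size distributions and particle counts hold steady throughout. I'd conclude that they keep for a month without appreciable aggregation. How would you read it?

The main question is whether a diluted aliquot fairly represents the stored vial. Nanoparticle tracking requires heavy dilution, which can separate weakly bound clusters before they are measured. That would matter if the coating made the vesicles attract one another. In HEPES-buffered saline near neutral pH, however, poly(L-glutamate) is strongly negative, and a dense end-grafted layer on an anionic membrane should repel both sterically and electrostatically. No multivalent cations or acidic conditions are described, and purification removes free polymer that might drive clustering. Dilution into the same buffer also preserves pH and ionic strength, so hidden reversible aggregation has little basis here.

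Borrowing the working concentration from bare liposomes could mislead if the coating greatly changed detectability. Both preparations carry rhodamine, though, and the coat should increase diameter only modestly. Each batch is also followed against its own day-zero value, so a fixed difference in brightness or recovery would not hide a trend. Dye loss or bleaching would tend to lower counts rather than hold them steady, and amber vials limit light exposure during storage.

Rare large aggregates could escape tracking, but DLS is particularly sensitive to them. Substantial settling or sticking to the vial would reduce particle counts, as would widespread formation of small clusters. Bead standards and blanks cover instrument drift and background particles. DSPC/cholesterol membranes also remain ordered between fridge and room temperature, so warming for measurement is unlikely to erase a storage change.

None of these risks is strong enough to justify altering the design, so the study should go ahead as planned. Steady size distributions and counts across three batches would support, with good confidence, the conclusion that the coated liposomes keep for a month at 4°C in this buffer without appreciable aggregation.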